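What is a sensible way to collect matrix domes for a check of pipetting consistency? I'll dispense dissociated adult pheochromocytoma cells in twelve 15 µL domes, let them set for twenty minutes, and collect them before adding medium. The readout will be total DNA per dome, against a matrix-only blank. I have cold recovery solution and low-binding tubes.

Best answer: Most people would worry about harvesting killing these delicate cells, but a total DNA assay doesn't require them to survive.

The more relevant question is whether collecting one region leaves a distinctive share of the sample behind, which would lower and skew the result. Genome-phasing software does this when it keeps only aligned sequence and drops the ends that don't match. In growing pheochromocytoma cultures, a dome harvest can likewise miss organoids that arise outside the matrix and recover a dense inner cluster instead.

That separation takes days of migration and weeks of growth. Your cells will have spent twenty minutes in a setting gel, so there is no outside population or contracted cluster.

Just collect the domes in the usual way. Dissolve each in the same volume of cold recovery solution, transfer it to its own tube, lyse, and compare the blank-corrected DNA amounts.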